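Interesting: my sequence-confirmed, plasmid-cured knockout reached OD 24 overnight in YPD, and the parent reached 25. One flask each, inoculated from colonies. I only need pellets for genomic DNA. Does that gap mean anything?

No, that gap doesn't mean anything. A difference of about 4% is within the error of diluting and reading a dense culture, and colonies vary far more than that in how many cells they put into a flask. Both strains grew well, so go ahead and harvest.

At that density you need very little culture. Check your extraction method's cell limit, but around 5 to 10 OD units, or roughly 0.2 to 0.4 ml, suits many yeast minipreps. Overloading is the easy mistake here, because it gives incomplete lysis and dirtier DNA. Spin the cells down, wash once with water and remove the liquid. Extract straight away or freeze at −20 °C, and keep a couple of spare pellets from each strain while you have them.

Cells from dense overnight cultures can have tougher walls, so allow extra time if you use zymolyase or lyticase. Bead beating is fine for PCR or short reads, while enzymatic lysis and gentle handling are better for long reads.

A single endpoint can't show that the growth rates are identical either. If that ever matters, start three independent cultures of each at OD 0.1 and follow them through exponential growth, but there is no need to do that for a DNA prep.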